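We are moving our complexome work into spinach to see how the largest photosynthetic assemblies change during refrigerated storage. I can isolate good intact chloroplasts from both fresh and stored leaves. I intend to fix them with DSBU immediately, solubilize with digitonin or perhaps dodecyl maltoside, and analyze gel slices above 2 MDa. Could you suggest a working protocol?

Build it around SDS. Once chloroplasts are cross-linked, extraction limits what you see: digitonin releases little, and dodecyl maltoside yields mostly smaller species. Let the links preserve the assemblies.

1. Treat chloroplasts (0.3 µg chlorophyll per µL) with 1 mM DSBU, at 10% DMSO, for two hours at room temperature.
2. Add an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. Wait 20 minutes at room temperature, then centrifuge for two minutes at 20,000 × g.
4. Load 20 µg chlorophyll equivalents on a large-pore gradient gel, with 0.1% SDS in the cathode buffer and no Coomassie anywhere.
5. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.

Support for this is limited and comes from Arabidopsis, so first compare detergents on your spinach, scoring summed iBAQ and cross-link counts per slice above 2 MDa. Include an SDS lane without DSBU, and treat all masses as apparent.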